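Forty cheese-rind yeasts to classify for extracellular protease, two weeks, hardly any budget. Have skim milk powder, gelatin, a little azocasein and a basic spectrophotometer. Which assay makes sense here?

Use skim milk agar for all forty, then spend the azocasein on confirming a subset. Milk plates are cheap, and casein is the relevant substrate for cheese isolates.

For the first week:

- Make plates with final concentrations of 2% milk powder, 0.1% yeast extract, 0.1% glucose and 1.5% agar, at about pH 6.5. Keep them lean, since rich media can repress proteases.
- Autoclave the milk separately as a 10% stock, for about ten minutes at 115 °C, and mix with the agar at 50 °C to avoid browning and curdling. Pour 20 mL per plate, because depth affects halo size.
- Spot 5 µL of fresh suspension at OD600 around 1, four or five isolates per plate, in duplicate. Include a known producer if available (Bacillus subtilis will do, on its own plate).
- Incubate at 20 to 25 °C and photograph against black on days 3, 5 and 7.

Measure clearing outward from the colony edge. Reasonable working classes are none, weak (under 2 mm) and strong (2 mm or more). Record growth too, since a poor grower is not a convincing negative, and keep negatives until day 12 or so. Give spreading isolates such as Geotrichum their own plates, and scrape colonies aside at the end to reveal clearing underneath.

For the second week, grow about ten isolates spanning the classes in the same medium without agar for three days. Incubate 100 µL supernatant with 100 µL of 1% azocasein at pH 7 and 30 °C for two to four hours, or overnight if weak. Add 400 µL of 10% TCA, spin, mix the supernatant with an equal volume of 1 M NaOH, and read at 440 nm against a blank given TCA first. Duplicates plus blanks need only about 30 mg.

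Use 1% gelatin agar as a second opinion on ambiguous halos, flooding with saturated ammonium sulfate to show clearing, though casein and gelatin results won't always agree.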